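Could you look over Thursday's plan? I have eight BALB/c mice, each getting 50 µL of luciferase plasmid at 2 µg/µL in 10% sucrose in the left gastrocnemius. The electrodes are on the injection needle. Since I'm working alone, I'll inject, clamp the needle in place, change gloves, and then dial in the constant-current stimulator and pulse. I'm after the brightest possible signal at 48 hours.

Dial in the stimulator first. In mouse gastrocnemius, the conductance drop from sucrose fades quickly, and one minute spent on gloves and settings will cost you about half your expression.

Before picking up the needle, connect the leads and set five 4 ms square pulses at 50 mA, with a 120 V limit. Put the trigger within reach of your free hand. For each anesthetized mouse, insert until the first electrode passes the fascia, inject the 50 µL, advance the last 2 mm, and press the trigger straight away.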